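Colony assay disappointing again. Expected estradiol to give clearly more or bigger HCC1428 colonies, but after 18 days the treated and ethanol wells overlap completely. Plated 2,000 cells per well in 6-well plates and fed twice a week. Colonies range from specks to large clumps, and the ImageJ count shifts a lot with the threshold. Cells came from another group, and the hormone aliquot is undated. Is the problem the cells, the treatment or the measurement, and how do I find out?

I'd suspect the treatment first, especially the undated aliquot. Regular FBS, if you used it, can also partly stimulate controls. Threshold sensitivity adds noise but is unlikely to hide a large effect.

- Reanalyze existing images for total stained area with one fixed threshold, or dissolve crystal violet in 10% acetic acid and read at 590 nm.
- Deplete cells for three days in phenol red-free, stripped-serum medium, then compare vehicle, old estradiol, fresh estradiol (both 1 nM) and fresh plus 100 nM fulvestrant. Measure GREB1 at 24 hours. If only fresh works, replace the aliquot. If neither does, check ER, mycoplasma and STR identity.

If induction works, repeat with strained single cells, since seeded clumps give uneven colonies. Should colonies stay sparse, switch to a ten-day growth assay. If that is flat too, compare daily complete medium changes with your usual feeding, since secreted factors can blunt the estradiol response in some lines.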